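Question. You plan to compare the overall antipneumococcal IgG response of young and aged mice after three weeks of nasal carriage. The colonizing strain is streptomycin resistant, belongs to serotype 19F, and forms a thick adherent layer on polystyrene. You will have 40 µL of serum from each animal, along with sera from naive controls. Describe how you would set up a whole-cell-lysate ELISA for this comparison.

Model answer. A lysate stands in for the organism that the host encountered, and the question leaves open how that stand-in is grown. Since an organism's composition depends on its way of life, a convenient culture may lack much of what provoked the response.

These mice encounter aggregates and biofilms. The customary mid-log broth culture probably underrepresents their antigens, so relying on it could make both age groups look like equally poor responders.

Carriage antibodies react more strongly with biofilm lysate, provided that the strain forms good biofilms, as this one appears to. I would confirm that with crystal violet and prepare two coatings. For one, I would grow the strain undisturbed in a polystyrene dish for 24 hours, wash twice, and collect the attached cells. For the other, I would harvest broth at an optical density of 0.3–0.5. After identical lysis, I would coat each at 2 µg/mL, with residual detergent low and equal. Every serum, naive ones included, would be titrated around 1:1,000 on both, and I would examine both readouts before saying that age makes no difference.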